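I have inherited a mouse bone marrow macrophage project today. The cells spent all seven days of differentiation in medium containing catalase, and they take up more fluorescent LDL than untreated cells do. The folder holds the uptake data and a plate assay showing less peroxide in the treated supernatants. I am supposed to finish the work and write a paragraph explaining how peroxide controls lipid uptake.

I can't infer the cells' interior from their medium. Days of scavenging can raise intracellular oxidant signals in human dendritic cells, perhaps through increased production. That evidence is limited, and mouse macrophages may differ. I'll measure supernatant H₂O₂ and background-subtracted CellROX fluorescence in the same cultures. Then I'll grow both arms with vehicle, MitoQ or DPI, at doses that lower the signal while preserving viability. If suppressing oxidants reverses the extra uptake, increased intracellular oxidants are implicated. If it copies or enhances catalase's effect, oxidant loss fits better.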